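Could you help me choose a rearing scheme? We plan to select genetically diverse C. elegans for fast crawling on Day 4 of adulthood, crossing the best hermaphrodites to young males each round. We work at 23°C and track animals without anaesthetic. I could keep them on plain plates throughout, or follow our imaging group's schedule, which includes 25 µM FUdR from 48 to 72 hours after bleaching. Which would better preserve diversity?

Most people would first ask whether the assay leaves the worms fit to breed, but tracking them without anaesthetic should do little harm.

I would look instead at the fact that you choose parents near the end of their reproductive lives. Any such scheme selects twice, once for the trait and once for the ability to leave descendants. Whatever lowers late fertility narrows the breeding population, so early treatments have to be judged by their late effects, which need not resemble their immediate ones.

Your Day 4 hermaphrodites will have spent most of their own sperm, and diversity will depend on how well the crosses yield. Plain plates sound safer, since FUdR stops eggs hatching, but they may leave you with fewer offspring and more drift. You could then mistake a stalled response for the biological limit of crawling speed.

Take the imaging group's schedule. A single day of FUdR at the start of adulthood, followed by withdrawal, can give more progeny from mated Day 4 hermaphrodites than mating alone. Nobody knows why, and the evidence is limited, so first test your population with and without the drug, each with and without males. Count viable offspring per mother and the fraction that breed, and set the number you select accordingly. In each round, start 25 µM at 48 hours, wash onto seeded, drug-free plates at 72, select at 144, and add Day 1 males.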